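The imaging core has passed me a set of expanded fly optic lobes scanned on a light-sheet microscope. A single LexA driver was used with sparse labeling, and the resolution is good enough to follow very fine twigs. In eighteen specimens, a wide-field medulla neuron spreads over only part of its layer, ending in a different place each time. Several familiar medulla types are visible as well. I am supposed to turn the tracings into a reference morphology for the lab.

Confirm the extent with an independent driver before making the reference. That goes at the top of my plan, because expansion improves my view of existing branches but cannot tell me whether the neuron grew normally. All eighteen specimens carry one driver, and any effect it has on growth would recur throughout. The limited evidence for truncation concerns split-GAL4, but using LexA leaves the same confound untested.

I will start by dividing arbor width by layer width within each specimen and checking the endpoints against a neuropil stain. The familiar types get the same treatment, followed by comparison with their counterparts in other lines. If several fall short only here, I should distrust this driver.

For the target, I need an unrelated driver with a matched reporter and preparation, or an electron microscopy reconstruction from another genotype. Its soma, tract and other arbors will identify it. A matching partial spread can become the reference, while a full spread replaces mine. Without either, I will label it putative: eighteen cells, one line, extent possibly underestimated.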